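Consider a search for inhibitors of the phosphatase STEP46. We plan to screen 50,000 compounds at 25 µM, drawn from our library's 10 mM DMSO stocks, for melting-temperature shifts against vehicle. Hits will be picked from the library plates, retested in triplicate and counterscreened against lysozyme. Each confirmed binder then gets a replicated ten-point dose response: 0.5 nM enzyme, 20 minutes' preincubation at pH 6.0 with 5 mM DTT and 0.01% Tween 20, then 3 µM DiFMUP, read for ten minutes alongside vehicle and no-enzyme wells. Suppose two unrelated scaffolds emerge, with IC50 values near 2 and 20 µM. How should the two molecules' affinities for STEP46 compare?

Let's start with what turns an IC50 into an affinity. The method was built for pure, reversible inhibitors at known concentrations. With 0.5 nM enzyme we aren't titrating protein, and substrate competition at 3 µM DiFMUP should shift things only a few-fold at most. Pure compounds would therefore differ roughly tenfold.

But we have stored library solutions, which can contain synthesis metals, leftover reagents and breakdown products. STEP's catalytic cysteine is very sensitive to metals, oxidants and electrophiles. At 2 µM nominal compound, a 1% impurity is 20 nM, forty times our enzyme. DTT offers partial protection, but can also drive peroxide production by redox cyclers.

Does the thermal shift rescue us? It probably needs micromolar ligand, which argues against trace impurities, but residual metal or a major degradation product can reach that level. Lysozyme has no comparable cysteine, so it could stay unaffected. Every retest uses the same material, and our screen actively selects for any such contaminants among 50,000 samples.

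So we can say that one stock is tenfold more inhibitory, but we can't yet rank the named molecules, and either might not bind at all. We should resynthesise or repurify both, confirm them by LC-MS and NMR, and repeat the curves with EDTA and catalase controls. If activity survives and is reversible, we can compare Kd values by calorimetry or SPR.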